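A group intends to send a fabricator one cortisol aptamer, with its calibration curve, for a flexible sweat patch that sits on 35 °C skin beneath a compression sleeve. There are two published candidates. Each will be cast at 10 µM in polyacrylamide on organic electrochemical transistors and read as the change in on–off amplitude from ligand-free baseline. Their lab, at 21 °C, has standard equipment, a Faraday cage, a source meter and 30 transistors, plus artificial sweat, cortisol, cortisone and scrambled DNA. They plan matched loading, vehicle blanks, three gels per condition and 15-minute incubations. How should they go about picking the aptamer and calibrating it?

What the source meter records is a change in transistor switching amplitude. Turning that into cortisol concentration requires the aptamer to bind, its binding to rearrange charge in the gel, and the transistor to convert that rearrangement into current. Sending the curve to a fabricator adds a further requirement, that these relationships hold on the body.

Much of the bench comparison seems sound to me. Matched loading and replicate gels guard against choosing a lucky casting, vehicle blanks expose solvent effects and drift, and scrambled DNA and cortisone test specificity. Artificial sweat addresses the salt dependence of folding and charge screening, while the cage limits electrical pickup.

None of those connects a room at 21 °C to skin at 35 °C. Aptamer folding and binding are temperature dependent, and fourteen degrees can appreciably loosen a short stem. Two sequences need not respond alike, so the better one on the bench could be the worse one in use. Diffusion during the 15-minute incubation and the transistor's gain will also change. Subtracting a ligand-free baseline removes an offset, but cannot restore altered affinity or slope. Calibrating only the room-temperature winner warm would be too late, since the choice itself might be wrong.

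The sleeve could matter too, by squeezing the gel or changing its contact with the channel. However, the pressure reaching the gel depends on packaging that has yet to be built, and I see less reason for it to reorder two aptamers in the same matrix. An improvised weight would say little about that final device. Temperature is already known and easy to reproduce.

I would have them run both selection and calibration at 35 °C, measured at the gel, in a covered, humidified holder inside the cage, with devices and artificial sweat equilibrated before baseline. Keeping their planned controls, they should choose the aptamer that best resolves sweat-range cortisol against gel-to-gel scatter and cortisone response, then send its curve labelled as a 35 °C, uncompressed calibration.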